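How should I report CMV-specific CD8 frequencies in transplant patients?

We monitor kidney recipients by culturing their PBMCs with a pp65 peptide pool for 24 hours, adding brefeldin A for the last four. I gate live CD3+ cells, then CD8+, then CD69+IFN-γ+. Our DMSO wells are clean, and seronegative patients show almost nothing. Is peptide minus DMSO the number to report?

Not yet, because your CD8 gate also holds mucosal-associated invariant T (MAIT) cells and some γδ cells. Over 24 hours, IFN-γ from peptide-specific T cells can activate these and NK cells, until bystanders make up most of the culture's IFN-γ producers.

Your controls cannot reveal this. DMSO wells and seronegative samples lack the real response that starts it, and bystanders express CD69 too.

Within live, single CD3+ lymphocytes, which already omit NK cells, remove TCRγδ+ events and then Vα7.2+CD161-high MAIT cells. Use both MAIT markers, since conventional cells can carry either. Only then gate CD8 and IFN-γ. Divide by the remaining CD8 cells and subtract DMSO gated the same way. Check that MAIT frequency is similar in both wells, as cells that lose their markers escape exclusion.

If your panel has no room, stimulate for about eight hours instead.

The evidence comes from SARS-CoV-2 spike peptides, so the size of the effect with pp65 is uncertain. Run a few patients at both durations and backgate the IFN-γ+ events by lineage.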